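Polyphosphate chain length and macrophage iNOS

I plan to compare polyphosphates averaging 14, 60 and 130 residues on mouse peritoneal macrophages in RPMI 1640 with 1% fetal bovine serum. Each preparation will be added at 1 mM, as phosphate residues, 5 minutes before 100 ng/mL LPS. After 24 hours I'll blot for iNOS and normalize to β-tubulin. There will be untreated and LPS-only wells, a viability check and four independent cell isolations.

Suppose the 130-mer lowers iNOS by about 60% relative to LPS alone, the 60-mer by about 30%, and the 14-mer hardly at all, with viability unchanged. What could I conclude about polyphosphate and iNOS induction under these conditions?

Could free orthophosphate, carried in or released by breakdown, explain this? RPMI 1640 already contains roughly 5 to 6 mM phosphate, so even complete hydrolysis would add only about a fifth more. All three preparations also supply the same total phosphate, yet the 14-mer does almost nothing, so free phosphate is not a credible cause. Unchanged viability and tubulin normalization argue against simple cell loss.

Provided the pattern holds across your four isolations, you can conclude that polyphosphate suppresses LPS-induced iNOS protein at 24 hours in a chain-length-dependent way. At equal residue concentration, the 130-mer inhibits most, the 60-mer about half as much, and the 14-mer barely at all.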